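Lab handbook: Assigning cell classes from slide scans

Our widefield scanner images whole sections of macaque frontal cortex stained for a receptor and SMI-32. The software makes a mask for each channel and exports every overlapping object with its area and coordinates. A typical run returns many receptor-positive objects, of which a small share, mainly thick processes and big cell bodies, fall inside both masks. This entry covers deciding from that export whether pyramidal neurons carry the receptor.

Most people first filter the overlapping objects by size and call the big ones pyramidal. However, SMI-32 staining increases with cell size, and it includes the dendrites of some large multipolar neurons that are probably interneurons. The filter retains these cells, and if the receptor is confined to interneurons, they may supply every hit. Antibody controls will pass because the staining is real.

1. Name the output "large SMI-32-positive neurons of undetermined type." Even "putative pyramidal" claims more than a mask can show.
2. Browse the entire receptor channel. Scattered multipolar cells among unstained pyramids suggest that the hits are interneurons too.
3. Revisit the coordinates on a confocal, because a flat scan cannot reliably connect dendrites to somata. Require a pyramidal soma with one dominant dendrite heading toward the pia. Record several comparable radiating dendrites as multipolar, and leave detached processes unclassified.
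4. Stain sections from the same area for the receptor with neurogranin or CaMKIIα. Real pyramidal expression should show up again with an independent principal-cell marker. This step and the tracing decide the answer.
5. Reuse the receptor antibody and protocol. If a host clash forces a substitution, verify that the big cells are still visible, since faint staining can conceal overlap.
6. Add GAD67 and a subtype marker such as parvalbumin, preferably alongside SMI-32, to test interneuron identity directly. A GAD67-negative soma settles nothing, because some interneurons have too little there to detect.
7. Rename the cells "pyramidal" if shape and the independent marker both agree, or "multipolar neurons, probably interneurons" if both point away. Log disagreements as unresolved. Use "GABAergic" only with direct labeling.

The evidence for these multipolar cells is limited and qualitative, and their GABAergic identity is unproven. There is no known error rate to subtract, so inspect the hits for each new receptor.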